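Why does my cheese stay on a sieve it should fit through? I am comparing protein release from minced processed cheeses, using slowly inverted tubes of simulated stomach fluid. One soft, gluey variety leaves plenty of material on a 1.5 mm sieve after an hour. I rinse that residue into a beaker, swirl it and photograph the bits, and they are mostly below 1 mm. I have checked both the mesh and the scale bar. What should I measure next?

Results like these arise when gluey bits join into wads that withstand slow inversion. The sieve catches the wads, and your rinsing and swirling dismantle them before the photograph. Run another tube, empty it gently into a wide dish, and take the picture immediately without adding water. Treat bits that drift together on tilting as a single object, with diameter 2√(area/π). Then disperse them and take a second picture. Objects above 1.5 mm that break into smaller bits point to clumping. This approach is little tested, so check it against a cheese that does not stick.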